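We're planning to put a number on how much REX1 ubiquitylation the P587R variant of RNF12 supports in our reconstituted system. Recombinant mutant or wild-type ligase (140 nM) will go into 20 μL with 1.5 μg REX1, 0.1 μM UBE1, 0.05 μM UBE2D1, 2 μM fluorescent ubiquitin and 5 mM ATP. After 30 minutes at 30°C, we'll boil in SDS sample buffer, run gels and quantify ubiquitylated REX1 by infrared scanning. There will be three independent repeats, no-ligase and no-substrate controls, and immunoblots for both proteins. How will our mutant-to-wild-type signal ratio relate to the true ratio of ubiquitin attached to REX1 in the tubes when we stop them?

Let's follow the signal. Each labelled ubiquitin contributes fluorescence, so integrating the whole REX1 ladder counts attached ubiquitin. Boiling in SDS stops the reaction and preserves isopeptide bonds, and both ligases use the same labelled stock, so brightness cancels.

Could other conjugates overlap that ladder? RNF12 ubiquitylates itself, and this could distort the ratio if it supplied much of the signal. However, we have roughly 1 to 2 μM REX1 against 0.14 μM ligase, and the no-substrate lanes and immunoblots show where those products run. Reducing sample buffer removes E1 and E2 thioesters.

We might also wonder whether another E2 would change the mutant's defect. It could, but that would change what forms in the tube, leaving our measurement of it just as accurate. Likewise, wild type might use up much of the 2 μM ubiquitin, bringing the endpoints closer together than the initial rates, but the gel would report those endpoints faithfully.

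We should therefore expect our background-corrected, unsaturated signal ratio to approximately equal the true ratio of ubiquitin attached to REX1. We can report it as relative ubiquitylation at 30 minutes with UBE2D1.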